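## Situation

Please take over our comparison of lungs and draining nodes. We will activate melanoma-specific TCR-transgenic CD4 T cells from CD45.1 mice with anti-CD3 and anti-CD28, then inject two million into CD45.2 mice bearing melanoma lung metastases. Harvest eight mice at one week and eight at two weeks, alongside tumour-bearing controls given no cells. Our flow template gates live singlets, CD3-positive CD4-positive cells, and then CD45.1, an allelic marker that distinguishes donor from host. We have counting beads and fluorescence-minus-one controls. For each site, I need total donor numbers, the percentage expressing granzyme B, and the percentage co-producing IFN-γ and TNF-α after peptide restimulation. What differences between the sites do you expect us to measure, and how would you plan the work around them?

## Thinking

The donor cells enter the blood already activated, pass through lung capillaries, and then settle in nodes or tumour-bearing tissue. General T cell biology suggests more granzyme B in lung, where antigen exposure is sustained, and better preserved IFN-γ and TNF-α co-production in nodes, especially by two weeks. Numbers may favour lung early and then contract. These expectations are only moderately secure, and they assume that donors are equally visible at both sites.

Rejection over the CD45 difference is unlikely to matter within two weeks. Cells lingering in lung vessels are harder to dismiss, since they would enter the digest and be counted as infiltrating. Digestion also loses cells that beads cannot account for, so totals will mean recovered cells.

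The survivors then meet the template, which requires CD3 and CD4 before asking about origin. T cells repeatedly engaging antigen internalise their receptor with CD3 and can also lower CD4, sometimes enough to appear negative. Lung digestion may trim CD4 further, and peptide restimulation drives another round of downregulation. The gate could therefore discard the most strongly engaged donors, preferentially in lung. That would produce fewer lung cells with weaker function, an artefact easily accepted as contraction and exhaustion. Fluorescence-minus-one controls would not expose it, because the excluded cells really are dim. The size of this risk is unknown, but avoiding it costs little, as CD45.1 should remain stable.

The plan is to keep both harvests and gate live singlets directly on CD45.1, setting the boundary for each tissue with the mice given no cells. CD3 and CD4 become measurements within that population, showing how many donors the old template would have missed. A fluorescent, non-competing anti-CD45 antibody injected intravenously three minutes before euthanasia will separate vascular from tissue cells. Counts and granzyme B come from an unstimulated aliquot and cytokines from a restimulated one, with sites paired within each mouse. The working prediction is a more cytotoxic, less polyfunctional lung population containing more CD3-low or CD4-low donors than the nodes.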